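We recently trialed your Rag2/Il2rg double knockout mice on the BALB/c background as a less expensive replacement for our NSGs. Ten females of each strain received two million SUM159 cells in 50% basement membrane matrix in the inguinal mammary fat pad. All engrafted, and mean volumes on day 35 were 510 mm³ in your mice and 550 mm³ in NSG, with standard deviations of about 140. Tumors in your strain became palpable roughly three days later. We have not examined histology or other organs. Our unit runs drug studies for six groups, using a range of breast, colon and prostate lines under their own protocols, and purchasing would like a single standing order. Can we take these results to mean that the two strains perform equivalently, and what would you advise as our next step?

Your results show similar SUM159 growth in the fat pad, but don't establish equivalence. Strains that look alike there can differ subcutaneously, where BALB/c hosts may support less growth than NOD, the NSG background. Added matrix might also mask differences. The 7% difference has a 95% confidence interval of roughly 30% smaller to 17% larger, and other lines may behave differently. NSG mice carry a NOD Sirpa variant that helps human cells escape macrophages, which can matter for poorly engrafting lines and metastasis.

We'd advise switching only this SUM159 fat pad protocol first and keeping a split order. For each other line or site, starting with flank models, compare eight to ten mice per strain under that group's own protocol, using males for prostate, with acceptable take and time to enrollment agreed beforehand. Include vehicle and reference drug arms for key models, since the scid mutation makes NSG more sensitive to DNA-damaging treatments.

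Collect tumors and lungs for histology, and retain NSG for ongoing, subcutaneous, metastasis and humanized studies until separately validated.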